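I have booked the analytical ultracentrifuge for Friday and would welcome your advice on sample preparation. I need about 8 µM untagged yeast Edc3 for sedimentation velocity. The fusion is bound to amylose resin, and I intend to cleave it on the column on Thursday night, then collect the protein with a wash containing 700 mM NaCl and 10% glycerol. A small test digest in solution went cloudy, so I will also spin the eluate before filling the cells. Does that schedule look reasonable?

Cleave and wash in arginine, using a dose chosen beforehand. Edc3 condenses below 1 µM and resists salt and glycerol, so it could remain on your resin, and overnight aging makes it harder to dissolve.

Within an hour of a test digest clouding, try 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal protein concentration. Pick the lowest dose whose supernatant gel band nearly matches the unspun sample. Confirm that cleavage and resin binding tolerate it. Prepare the protein on Friday, keeping arginine in both sample and reference buffers.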